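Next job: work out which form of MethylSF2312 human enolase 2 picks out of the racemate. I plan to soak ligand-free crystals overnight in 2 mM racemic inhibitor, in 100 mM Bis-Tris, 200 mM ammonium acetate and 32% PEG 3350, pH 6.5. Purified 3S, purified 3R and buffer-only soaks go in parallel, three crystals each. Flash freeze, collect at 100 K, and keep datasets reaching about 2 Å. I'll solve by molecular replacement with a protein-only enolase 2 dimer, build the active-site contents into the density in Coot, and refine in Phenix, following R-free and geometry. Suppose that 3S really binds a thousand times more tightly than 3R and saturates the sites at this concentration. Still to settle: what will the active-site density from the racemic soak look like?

The racemic soak should show the 3S form, with density essentially matching the purified 3S soak. The racemate supplies 1 mM of each form, so a thousandfold affinity difference gives roughly 99.9% 3S in the occupied sites, and the remaining 3R will be invisible. Overnight is ample for a small inhibitor to diffuse in and equilibrate. The methyl replaces the exchangeable C3 hydrogen, so that centre cannot invert during soaking. At about 2 Å, the strong phosphonate peak, ring and methyl should define the configuration. Purified 3R may show some binding when it has no competitor, but the racemic density should refine as 3S at near-full occupancy.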